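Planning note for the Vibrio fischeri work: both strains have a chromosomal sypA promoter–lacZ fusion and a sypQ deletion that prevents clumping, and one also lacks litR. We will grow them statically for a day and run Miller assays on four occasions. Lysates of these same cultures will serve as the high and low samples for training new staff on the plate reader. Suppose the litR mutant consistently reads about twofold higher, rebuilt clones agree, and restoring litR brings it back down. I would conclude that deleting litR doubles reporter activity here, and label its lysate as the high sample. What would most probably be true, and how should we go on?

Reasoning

A Miller value passes through sampling, a turbidity reading, lysis and colour development, and a false twofold difference could enter at any of these. Sampling is the obvious danger in static Vibrio fischeri cultures, because cells held in a pellicle or clump escape the pipette and distort the optical density. Both strains lack sypQ and do not clump, however, so that risk is small once the cultures are mixed as usual.

Next comes the turbidity reading. LitR is a broad regulator, and losing it could alter growth or light scattering somewhat. That would matter for a claim about transcription per cell, but the claim here is only about reporter activity under these conditions. Nothing given suggests that the strains lyse differently, and their own luminescence is far too faint to disturb an absorbance reading. A secondary mutation or a damaged fusion is made very unlikely by the agreement among rebuilt clones and the reversal on restoring litR, while four separate occasions guard against an odd day.

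The lysates then go to the trainees, who will see raw colour without the correction for cell density. The ranking would disappear only if the mutant contributed about half as much cell material, and there is no stated reason to expect that. The densities and raw readings will already be on record from these same cultures. Beta-galactosidase can lose activity in storage, but lysates handled alike should keep their order.

Most probably, deleting litR really does about double the activity of this reporter in this background under static growth. Confidence in that reading is high, and it does not require LitR to act directly at the promoter. The work should go ahead as planned, with the mutant lysate labelled as the high sample.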